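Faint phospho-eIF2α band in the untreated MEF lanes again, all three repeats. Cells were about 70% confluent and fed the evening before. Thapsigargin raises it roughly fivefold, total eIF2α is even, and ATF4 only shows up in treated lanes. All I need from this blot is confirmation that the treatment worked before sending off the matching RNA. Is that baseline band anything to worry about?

No, a faint phospho-eIF2α band is normal in untreated MEFs, which always have some basal eIF2α kinase activity. A fivefold rise with even total eIF2α, and ATF4 only in the treated lanes, confirms that the thapsigargin worked and that your controls weren't appreciably stressed.

There's no need to repeat the blot. Send the RNA once it passes your usual quality checks.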